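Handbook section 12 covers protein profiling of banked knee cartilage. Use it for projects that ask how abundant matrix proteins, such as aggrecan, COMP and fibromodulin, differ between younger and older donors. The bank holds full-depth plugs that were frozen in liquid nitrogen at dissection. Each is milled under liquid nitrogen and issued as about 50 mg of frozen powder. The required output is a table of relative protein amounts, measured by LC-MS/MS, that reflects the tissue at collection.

Most people would extract the powder directly in denaturant, and that is correct here. Fixing cartilage beforehand in 0.1% paraformaldehyde is useful when living chondrocytes would otherwise spend hours reacting to enzymatic release. This material was frozen at dissection and never goes through such an incubation.

1. Keep the powder frozen while weighing it, because thawing lets tissue proteases act.
2. Add cold, buffered 4 M guanidine hydrochloride with protease inhibitors and mix for 24 to 48 hours at 4°C. This releases proteoglycans and many other matrix proteins.
3. Centrifuge and collect the supernatant. Most crosslinked collagen stays in the pellet, so report your results as extractable protein.
4. Reduce and alkylate the extract to open disulfide bonds and keep them from reforming.
5. Precipitate with ethanol and wash, since concentrated guanidine inhibits trypsin.
6. Resuspend, digest with trypsin, remove glycosaminoglycans by ultrafiltration and desalt, so that the peptides run cleanly.
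7. Randomize the injection order, so that instrument drift cannot pass for an effect of age.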